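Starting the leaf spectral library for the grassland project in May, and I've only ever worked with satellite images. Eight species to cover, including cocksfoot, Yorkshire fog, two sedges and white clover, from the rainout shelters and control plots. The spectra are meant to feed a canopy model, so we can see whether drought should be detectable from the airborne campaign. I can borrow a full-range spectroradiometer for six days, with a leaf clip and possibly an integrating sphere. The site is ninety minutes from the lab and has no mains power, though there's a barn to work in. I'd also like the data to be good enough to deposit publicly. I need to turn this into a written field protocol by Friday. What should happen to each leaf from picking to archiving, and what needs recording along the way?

Measure each leaf fresh in the barn, then weigh, image and dry it. Push for the sphere, because canopy models need hemispherical reflectance and transmittance. With only the clip, measure over black and fit PROSPECT to approximate them. Borrow enough battery power for instrument, lamp and laptop, and spend day one rehearsing.

Aim for six leaf samples per species and treatment, spread across plots, alternating drought and control. Cut mature leaves, seal them in barcoded bags in a cool box without added water, and measure within an hour.

After a 30-minute warm-up, take white, dark and stray-light readings, repeating the white for each sample. Weigh the sample, then measure reflectance and transmittance on both faces. Save the faces separately, with the clip too, since even sides that look alike may differ enough to shift water indices. Mount narrow blades side by side, the same way up and without overlap, and photograph the mount to correct for gaps. Check that reflectance plus transmittance stays below one. Photograph flat with a scale for area, freeze matched leaves on dry ice for pigments, then dry at 65 °C for 72 hours, reweigh and store in labelled envelopes.

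Record ID, species, plot, treatment, coordinates, leaf age, leaf face, picking and measurement times, operator, filenames, instrument settings and reference calibration. Also record each plot's soil moisture, leaf area index, leaf angles, species cover and dead fraction, since these may dominate the airborne drought signal.

Back up nightly, and deposit raw and processed spectra, traits and protocol in EcoSIS or Zenodo.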